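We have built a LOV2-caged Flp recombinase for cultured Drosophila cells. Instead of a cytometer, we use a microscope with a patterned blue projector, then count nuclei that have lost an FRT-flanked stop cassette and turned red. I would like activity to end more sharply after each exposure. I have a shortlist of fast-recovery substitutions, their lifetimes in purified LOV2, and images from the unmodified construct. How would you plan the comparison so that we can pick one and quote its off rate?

Each red nucleus reflects an excision at some point since transfection, so your images add days of darkness to a short projector exposure. Changing to Flp and microscopy does not remove that accumulation. Recovery substitutions often harm the cage as well as altering its timing, so plan for higher background than your existing images show. The evidence comes largely from one Cre fusion, and results elsewhere are inconsistent, so verify it in Flp.

1. Make several of the shortlisted variants. Transfect them and the parent on the same day, prepare exposed and fully shielded chambers for each, and score them at the same age. Unpatterned areas can receive scattered light, so use separate chambers as dark controls. Eliminate variants that leak or do not respond before spending time on kinetics.

2. Stabilize the stage temperature and determine the largest fraction of cells that can convert. Record background on its own, and express induction as (light − dark)/(ceiling − dark).

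3. Program cycles of 10 and 60 seconds, with illumination covering 10–50% of each. Faster reversion shows as a deficit that closes when the gaps shorten. A deficit that persists points to a weaker enzyme.

4. Fit the surviving fusions directly, since their off rates may shift far less than your purified-domain lifetimes imply. Integrate dp/dt = kon(1 − p) − koff·p, where p is the active fraction. Make kon proportional to projector intensity, at about one per second for bright light. Flp also acts as four subunits, so with saturated sites, set R to R0 multiplied by the binomial probability of x or more being active. Match 1 − exp(−∫R dt) to your inductions, allowing each variant its own koff and R0. Do not use this unchanged on a leaky construct, because it assumes no dark activity.

5. Repeat for each x from one to four, and check that the parent switches off over tens of seconds. Quote the fold change from the parent, which depends less on x than the absolute rate does.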